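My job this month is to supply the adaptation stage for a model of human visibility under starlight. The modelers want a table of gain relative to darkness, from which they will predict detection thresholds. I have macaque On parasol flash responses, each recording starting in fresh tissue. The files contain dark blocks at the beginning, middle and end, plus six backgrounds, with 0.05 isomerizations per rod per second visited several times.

Ordinarily I would screen cells on their dark blocks and average those for the denominator, but that could understate every normalized gain and distort the predicted thresholds. Darkness suppresses weak responses nonlinearly, and earlier light appears to ease this suppression even without significant bleaching. Later dark gains can therefore be inflated.

I will divide only by the opening dark gain and state its flash strength. I will judge stability from the 0.05 repeats, where responses are linear, excluding persistent shifts beyond trial noise. Any dim-background ratios slightly above one can stay.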